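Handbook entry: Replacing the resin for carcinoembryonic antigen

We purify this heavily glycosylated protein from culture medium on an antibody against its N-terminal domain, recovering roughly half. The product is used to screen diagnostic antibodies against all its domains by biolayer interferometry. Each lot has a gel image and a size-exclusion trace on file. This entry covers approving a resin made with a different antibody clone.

1. Divide one harvest among the old resin, the new resin and a less selective reference, then polish identically. Each antibody retains its preferred glycoforms, which may also differ in remote domains. Clean gels and correct folding cannot exclude this.
2. Record recoveries, because shifts should be small if both resins recover nearly everything.
3. Load biosensors to equal levels and test every epitope group, including those far from either clone's site. This is the decisive step. Never normalize to a remote epitope, since it may have changed too.
4. Titrate Fabs and compare plateau signal per unit of loaded antigen separately from dissociation. Fewer molecules may bind even when off-rates match. Treat these optical ratios as relative values.
5. Examine differences by site-specific glycan mass spectrometry, because overall profiles can hide local changes. Agreement suggests a glycan cause without proving it.
6. Approve the resin that preserves the epitopes we screen against. The direction and size of shifts cannot be borrowed from other antigens, so rely on these measurements.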